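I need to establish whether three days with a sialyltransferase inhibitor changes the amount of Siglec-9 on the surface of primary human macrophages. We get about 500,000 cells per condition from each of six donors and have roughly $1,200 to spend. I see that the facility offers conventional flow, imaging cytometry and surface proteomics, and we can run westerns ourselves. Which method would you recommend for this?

Use conventional flow, which measures surface staining directly and should fit your budget. Westerns measure total protein, proteomics needs more cells and money, and imaging is worthwhile mainly for following up internalisation.

1. Lift vehicle and inhibitor-treated cells with cold EDTA, Fc block, and stain 100,000 per well on ice in duplicate with saturating anti-Siglec-9 and a viability dye.

2. Include a fluorescence-minus-one control per condition, since treatment may alter autofluorescence.

3. Treat an aliquot from each condition briefly with sialidase. If vehicle staining shifts to match the inhibitor, suspect altered epitope access and try another clone.

4. Confirm that the inhibitor worked with SNA or MAL II.

5. Acquire each donor's conditions together, and compare log-transformed, background-subtracted medians with a paired t-test across the six donors.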